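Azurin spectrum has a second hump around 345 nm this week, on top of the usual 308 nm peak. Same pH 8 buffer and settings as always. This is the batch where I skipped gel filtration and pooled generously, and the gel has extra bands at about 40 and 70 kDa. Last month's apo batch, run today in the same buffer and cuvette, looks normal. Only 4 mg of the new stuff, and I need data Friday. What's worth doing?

Run the gel filtration you skipped. The hump is very likely from those 40 and 70 kDa contaminants, whose tryptophans would emit well to the red of azurin's single buried one. Your normal apo spectrum clears the buffer, cuvette and instrument.

- Save a little starting material, concentrate the rest to about 0.5 mL with a 3 kDa cutoff, and spin it.
- Load a Superdex 75 10/300 or equivalent in your usual buffer with 150 mM NaCl. At 14 kDa, azurin should separate well. Allow half a day, and expect roughly 70 to 80% of the azurin back.
- Scan and run a gel of individual fractions before pooling. Keep those whose 345 to 308 nm ratio matches last month's, and save the side fractions.

If this batch contains copper, its own emission is strongly quenched, so even traces of contaminant will show. If clean fractions retain the hump, consider some unfolded azurin and take only the center of the monomer peak.

Without a sizing column, repeat your ion exchange with a shallow gradient and pool narrowly. I wouldn't subtract the hump or rely on a centrifugal filter to separate these proteins.

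A 2 mL sample at 5 µM takes only 0.14 mg, so you can afford to favor purity. Last month's batch is your backup for Friday if apo suits the experiment.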